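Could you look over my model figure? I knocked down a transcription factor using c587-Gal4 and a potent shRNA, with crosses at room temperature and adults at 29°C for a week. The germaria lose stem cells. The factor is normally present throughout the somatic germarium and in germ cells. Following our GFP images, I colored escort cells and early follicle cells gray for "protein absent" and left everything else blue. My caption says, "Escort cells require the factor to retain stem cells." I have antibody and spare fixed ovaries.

Recolor the cap cells as "predicted reduced or undetectable." On your schedule, c587 RNAi can remove essentially all their staining even though they show no GFP. Faint Gal4 activity is a likely cause, and expression in larval precursors may contribute. Repeating the cross at 18°C and warming only adults would probably still leave them depleted.

Keep escort cells strongly depleted, early follicle cells depleted and germ cells blue. Label the terminal filament "presumed retained, unverified."

Next, stain those spare ovaries beside matched controls, since this pattern is documented for very few targets. Locate the small, clustered cap cells at the base of the terminal filament. Subtract background, then divide their intensity by the equivalent value for control cap cells. Comparing them with escort cells could mistake a naturally lower level for knockdown. Use the germline to check staining consistency, and confirm with another hairpin.

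For now, write "Somatic knockdown causes stem cell loss." Naming escort cells will take a selective rescue or another driver, with staining to establish its reach.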